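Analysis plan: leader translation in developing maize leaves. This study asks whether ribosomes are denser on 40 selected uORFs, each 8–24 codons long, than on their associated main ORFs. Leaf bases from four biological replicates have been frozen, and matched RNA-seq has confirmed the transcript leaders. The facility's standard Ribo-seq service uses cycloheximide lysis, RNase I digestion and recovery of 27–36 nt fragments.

**Rationale.** We will request a wider size selection, because the standard service omits the roughly 21–25 nt footprints attributed to ribosomes with vacant A-sites. These persist in cycloheximide and can be overrepresented at starts, early codons and stops, which make up essentially all of our uORFs. Omitting them would probably depress relative uORF occupancy, although the effect may be small.

**Procedure.**

1. We will titrate RNase I so that sucrose gradients retain monosome and disome peaks, then recover **20–38 nt from monosomes** and 50–75 nt from disomes.
2. For every read length, we will plot both ends around annotated stops. We will assign classes expecting shared 5′ ends and 3′ ends about 8–12 nt apart.
3. We will verify short-read periodicity, normalize each class to its own total, and examine relative enrichment at starts, the first 25 codons and stops. A modest short-read peak will not count as library failure.
4. We will tabulate short, long and combined density per codon for each ORF. The primary outcome will be the combined uORF-to-main-ORF ratio. This equals the long-only ratio multiplied by (main ORF long fraction ÷ uORF long fraction), and we will report that multiplier by gene and replicate.
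5. Disomes, which can accumulate at conserved uORF stops, will be analyzed separately. A 5′ end about 30 nt upstream of the terminating monosome's will indicate collision, while 33 or 36 nt will indicate a gap of one or two codons.

**Limitations.** The uORF bias has not been directly tested, and results vary among laboratories. Support for stop and leader enrichment comes from one laboratory, with the leader pattern being an Arabidopsis average. Steps 3 and 4 will establish whether the bias appears in our material. Individual uORFs, especially those that stall ribosomes with filled A-sites, may depart from the trend.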